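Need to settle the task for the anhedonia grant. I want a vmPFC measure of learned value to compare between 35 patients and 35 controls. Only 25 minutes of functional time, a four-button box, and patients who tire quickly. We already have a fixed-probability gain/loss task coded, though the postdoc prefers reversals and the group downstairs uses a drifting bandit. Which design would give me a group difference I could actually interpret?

I'd use a slow, two-armed version of the drifting bandit. It keeps value varying throughout the scan, whereas with fixed probabilities, value, confidence and time on task rise together. vmPFC also tracks confidence, so weaker value tracking could just mean less certain patients. Reversals add differences in flexibility and are better if that is your hypothesis.

1. Run three seven-minute blocks, giving about 125 ten-second trials, with jitter before and after feedback.
2. Let reward probabilities drift independently between about 0.2 and 0.8, using the same schedules in both groups. Include both-good and both-poor stretches, which separate value from ease of choice.
3. Collect a one-press, four-button confidence rating after every choice, before feedback. It costs trials, but groups can differ in confidence despite matched accuracy and RT.
4. Fit learning hierarchically, then build regressors from common parameters and check them against individual fits, since scaling differences can masquerade as neural ones.
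5. Preregister the chosen-value slope in an independent vmPFC region, adjusting for unchosen value, RT and rated confidence, with modulators z-scored and orthogonalisation off. The adjusted slope may be small, so list the confidence slope as secondary.

Simulate first to check that these regressors separate, then pilot on a few patients, watching for fatigue. If they can't follow the drift, use your existing task with fresh pairs introduced throughout and payout varied independently of probability. That is also the better option if gains versus losses is central. Keep the ratings, since people tend to feel surer seeking gains than avoiding losses.

With 35 per group, you have 80% power only for about d = 0.7, so keep to one primary test.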